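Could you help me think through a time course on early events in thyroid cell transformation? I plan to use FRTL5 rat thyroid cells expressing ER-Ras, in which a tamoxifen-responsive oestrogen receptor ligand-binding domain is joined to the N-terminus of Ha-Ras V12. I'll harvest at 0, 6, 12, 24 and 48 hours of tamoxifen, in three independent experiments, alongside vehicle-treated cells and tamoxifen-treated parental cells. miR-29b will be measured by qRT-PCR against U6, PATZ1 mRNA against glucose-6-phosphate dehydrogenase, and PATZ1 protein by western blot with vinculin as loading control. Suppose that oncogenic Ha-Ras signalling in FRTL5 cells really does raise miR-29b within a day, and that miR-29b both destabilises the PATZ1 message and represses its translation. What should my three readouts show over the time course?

I first wonder whether the fusion would behave like ordinary Ras V12. An N-terminal receptor domain leaves the C-terminal membrane anchor intact and mainly controls when Ras becomes available. It could shift timing or strength, but it would have to redirect signalling substantially to overturn your premise, which seems unlikely.

Each readout is also a ratio, so I consider the denominators. Ras can alter glucose-6-phosphate dehydrogenase expression, and a twofold rise would mimic a halving of PATZ1 mRNA. Checking its raw Ct at equal RNA input would reveal that, and it could not produce a matching protein loss against vinculin. Without a Ras response, all three readouts should track your controls, with the parental cells exposing any effect of tamoxifen alone.

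I therefore expect miR-29b to begin rising at roughly 6 to 12 hours and be clearly elevated by 24. PATZ1 mRNA should fall alongside it or slightly later, at roughly 12 to 24 hours. Protein should decline by 24 to 48 hours, depending on its half-life, and eventually fall proportionally further than the message because translation is also repressed. Vehicle-treated and parental cells should stay comparatively flat.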